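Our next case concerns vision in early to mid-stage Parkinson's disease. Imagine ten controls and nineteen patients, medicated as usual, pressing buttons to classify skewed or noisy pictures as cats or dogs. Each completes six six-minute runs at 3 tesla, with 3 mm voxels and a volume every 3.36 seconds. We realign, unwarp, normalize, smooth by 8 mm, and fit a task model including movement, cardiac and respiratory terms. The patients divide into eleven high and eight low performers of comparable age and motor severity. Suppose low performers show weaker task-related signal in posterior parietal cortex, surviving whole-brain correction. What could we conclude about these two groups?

A patient lies in the scanner for at least 36 minutes, repeatedly resolving ambiguous pictures while growing tired and perhaps stiff. If low performers shift more, their parietal tissue moves between voxels, which could distort the estimated response. However, realignment, unwarping and movement terms address much of this, and comparable age and motor severity give little reason to expect a large imbalance. Residual motion mostly adds noise or artifacts at tissue boundaries. To create a parietal deficit, it would probably need to track the trials and differ consistently between groups. Comparing the existing motion traces would check this, but it is not the likeliest explanation.

Meanwhile, the patient's last levodopa dose, if that is the treatment, is being cleared with a plasma half-life of roughly 90 minutes. Benefit at this stage usually lasts several hours, so most patients should remain in their usual medicated state. Wearing off would have to fall mainly on one group to explain the result, and nothing suggests that it does.

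On each trial, parietal neurons respond as the patient attends and gathers visual evidence, and blood flow follows over several seconds. Someone who extracts little evidence and guesses may recruit these neurons less, even if they are healthy. This could contribute appreciably, but it concerns why the difference arises and leaves the difference itself intact.

The supported conclusion is that patients who perform poorly show weaker task-related posterior parietal responses than high performers of similar age and motor severity. This is consistent with altered higher visual or attentional processing, although it does not establish local degeneration, the direction of causation or future dementia.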